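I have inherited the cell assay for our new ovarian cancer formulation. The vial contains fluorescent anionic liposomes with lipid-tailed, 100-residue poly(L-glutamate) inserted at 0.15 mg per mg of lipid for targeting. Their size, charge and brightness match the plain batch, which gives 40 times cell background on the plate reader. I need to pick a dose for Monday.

I cannot treat the plain batch as my worst case. Crowded, end-anchored glutamate chains can block the binding that liposomes already have, even at matching charge. I should expect a tenth of the net signal, or 1 + 0.1 × 39, about five times background. Adsorbing the polymer over poly(L-arginine) should instead raise association roughly tenfold. These estimates rest on one cell line, and some grafts help, as hyaluronan can in CD44-rich liver cancer cells. I will reserve tenfold lipid and test 1, 3, 10 and 20 times our dose against plain liposomes.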